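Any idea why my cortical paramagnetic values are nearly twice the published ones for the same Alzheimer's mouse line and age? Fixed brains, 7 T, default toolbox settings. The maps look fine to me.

My best bet is the relaxometric constant that converts R2′ into susceptibility. A common default, 137 Hz/ppm, comes from living human brain at 3 T. Scaled to 7 T it is about 320, so the default could roughly double your values while leaving convincing maps. Rerun one brain with 320, or the published value adjusted for field strength.

Next, check whether you supplied R2* where R2′ was expected. Both mistakes inflate the diamagnetic magnitude too. For this one, subtract an R2 map from a multi-echo spin echo scan, or follow the published approximation.

If your diamagnetic magnitude is low instead, compare voxel sizes. Coarser voxels blur plaques and their fields and, at least with DECOMPOSE, can raise paramagnetic values. If yours are larger, rescan one brain at the published resolution.

If these check out, compare reference region and tissue preparation, since fixation changes relaxation, particularly against in vivo values. Should a gap remain, report differences from identically prepared wild types and state your constant and voxel size.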